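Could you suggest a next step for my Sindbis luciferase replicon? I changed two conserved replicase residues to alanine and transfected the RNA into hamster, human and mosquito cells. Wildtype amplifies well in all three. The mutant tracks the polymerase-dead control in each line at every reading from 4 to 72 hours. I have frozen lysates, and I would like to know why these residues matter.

A replicon's signal comes from whichever genome gets copied. When a mutant looks healthy in just one host, you therefore sequence its RNA there, because wildtype revertants can take over within two or three days.

Yours stays at background everywhere, so there is no signal for revertants to explain. Skip that sequencing and report no detectable replication in these lines. Next, test protein stability. Blot early lysates alongside the polymerase-dead control, which also translates only input RNA. Less protein suggests instability, while comparable amounts point toward a functional defect.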